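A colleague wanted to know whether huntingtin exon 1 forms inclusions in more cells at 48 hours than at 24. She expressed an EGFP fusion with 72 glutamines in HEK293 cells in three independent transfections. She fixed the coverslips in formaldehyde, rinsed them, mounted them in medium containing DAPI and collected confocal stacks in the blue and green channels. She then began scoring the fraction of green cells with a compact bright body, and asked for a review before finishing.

Her approach is sound, and she should finish the count.

Inclusion counts need extra care when the signal comes from an antibody. One clone may outline or miss an inclusion that another fills, so a count based on immunostaining calls for a second antibody against a different epitope. These coverslips, however, went straight from fixation to mounting. The green light comes from EGFP attached to the protein itself, and detecting it does not depend on any epitope being available. She has no need to add antibodies.

The usual procedure applies:

1. Use untransfected cells to set the background level above which a cell counts as expressing.
2. Confirm that laser power, gain and section spacing were the same at both times. Inclusions are much brighter than diffuse protein, so a low and a high exposure may be needed to see both.
3. Use fields chosen in the DAPI channel, with stacks covering the full depth of the cells.
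4. Write down one size and brightness rule for an inclusion, and apply it with the sample labels hidden.
5. For each sample, divide the number of expressing cells with at least one inclusion by the number of all expressing cells. Include cells whose only green signal is an inclusion, since aggregation can drain the diffuse pool.
6. Calculate the difference between the two times within each transfection, and report all three differences with their mean. The transfection is the unit of replication.
7. Record the number of nuclei per field and any signs of detachment, because losing cells with inclusions would lower the later value.

She can report the result as the percentage of EGFP-positive cells containing a visible inclusion at each time.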